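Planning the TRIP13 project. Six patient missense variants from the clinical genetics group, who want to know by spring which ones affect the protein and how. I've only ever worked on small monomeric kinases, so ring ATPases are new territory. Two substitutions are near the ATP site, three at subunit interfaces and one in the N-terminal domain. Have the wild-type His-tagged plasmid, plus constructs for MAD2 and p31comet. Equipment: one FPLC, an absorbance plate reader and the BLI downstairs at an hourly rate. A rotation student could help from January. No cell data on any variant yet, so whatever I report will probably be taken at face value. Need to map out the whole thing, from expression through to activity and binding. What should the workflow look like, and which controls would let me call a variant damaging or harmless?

I'd compare all six with wild type for solubility, assembly, ATPase activity and MAD2 conversion, saving BLI for explaining defects. The big change from kinases is that active sites span subunits, so activity depends on assembly and protein concentration.

- Before January, I'll establish the assays with wild type and Walker B E253Q, which binds ATP but barely hydrolyses it and so reveals contaminating ATPases. I'll also clone the variants, plus a likely benign one from gnomAD.
- I'll express in E. coli overnight at 18 °C, then use nickel, tag cleavage if possible and gel filtration. My starting buffer is 25 mM HEPES pH 7.5, 300 mM NaCl, 5 mM magnesium chloride, 10% glycerol and 1 mM DTT. Every batch includes wild type, with soluble yields recorded.
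- Nucleotide during purification can change whether an AAA-ATPase mutant looks defective, and assay ATP may not erase that. TRIP13 may differ, so I'll pilot wild type and two variants, splitting the cells and purifying with and without 1 mM ADP throughout. ADP absorbs UV and can inhibit, so I'll quantify by Bradford and equalise carryover in assays.
- I'll assess assembly by gel filtration with and without ATP at matched loading. Wild type need not be a stable hexamer, so interface variants may be clearer in the E253Q background.
- From January, the student can run NADH-coupled assays at 340 nm, titrating TRIP13 from about 0.1 to 2 µM at 2 mM ATP, then varying ATP, with and without about 5 µM p31comet and closed MAD2.
- I'll follow conversion by anion exchange, which separates open from closed MAD2, using the dimerisation-defective R133A form and a no-ATP control. This catches variants that hydrolyse ATP without remodelling.
- For BLI, I'll immobilise biotinylated p31comet with closed MAD2 and titrate E253Q versions with ATP, including reference sensors. The N-terminal variant goes first, since that domain recognises substrate.

I'll call a variant damaging if a defect falls clearly outside the wild-type and benign range across three independent preps. Repeated insolubility counts as probable destabilisation. Before reporting a variant as damaging or normal, I'll purify it both ways at least once alongside wild type, giving both results if they disagree. If time runs short, conversion takes priority over BLI.

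Nothing here proves harmlessness, so normal results get reported as "no defect detected in these assays", with splicing, cellular abundance and checkpoint function untested. I should also request zygosity now, because heterozygous variants merit mixing experiments with wild type.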